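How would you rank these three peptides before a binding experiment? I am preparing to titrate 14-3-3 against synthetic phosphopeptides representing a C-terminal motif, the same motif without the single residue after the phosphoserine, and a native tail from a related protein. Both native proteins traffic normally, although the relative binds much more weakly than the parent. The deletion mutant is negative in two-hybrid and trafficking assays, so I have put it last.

The deletion could well come second. Your cellular assays require phosphorylation, which losing that residue can also impair, whereas synthesis installs the phosphate for you. Those negative results therefore exaggerate the loss of affinity. Place the deletion at about 3 to 25 times its own parent's Kd, then compare that range with the relative, remembering that functional tails can differ up to a hundredfold. These figures come from limited evidence, so titrate all three by one method. Separately, compare parent and mutant in a short kinase reaction, since long incubations hide rate differences.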